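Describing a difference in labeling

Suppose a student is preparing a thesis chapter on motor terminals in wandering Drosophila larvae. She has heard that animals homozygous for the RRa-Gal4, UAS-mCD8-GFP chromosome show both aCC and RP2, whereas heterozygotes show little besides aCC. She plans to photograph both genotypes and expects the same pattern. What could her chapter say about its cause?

The usual account is that RP2 needs more Gal4, but this credits one component when two have changed. A homozygote has twice the driver and twice the reporter. What can be stated firmly is that the second copy of the whole chromosome makes RP2 visible in third instars.

A single copy probably provides too little Gal4 to do much in RP2 at that age. It is also possible that the extra reporter merely raises faint GFP above detection, in which case an unlabeled neuron could still express an effector. Nor does the chapter's evidence cover younger animals, since the driver reaches both cells in stage 16 embryos and late first instars, apparently even with one copy.

Laboratories differ in what they find, so the student should rear both genotypes together, stain for GFP and HRP, and count RP2-positive hemisegments at identical settings. If the pattern holds, she should write: "Two copies of the driver-reporter chromosome revealed RP2, probably through increased Gal4, although improved GFP detection could also account for this."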